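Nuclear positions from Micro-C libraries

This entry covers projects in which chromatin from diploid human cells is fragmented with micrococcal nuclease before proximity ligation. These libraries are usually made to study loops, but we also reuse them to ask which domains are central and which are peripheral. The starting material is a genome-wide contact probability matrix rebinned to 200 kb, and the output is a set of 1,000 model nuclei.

Routine filtering removes faint contacts between chromosomes, yet their combined pull is what places chromosomes correctly. Changing the nuclease does not alter this.

1. Set a separate interchromosomal threshold near 0.002, because even 0.008 sacrifices necessary contacts. Expected occupancy is 1,000 × p, so retain pairs found in as few as two models.
2. Load pairs in batches of decreasing probability, alternating assignment and optimization until each batch converges. This lets weak contacts refine an established fold.
3. Compare radial profiles and compartment segregation between final batches and between seeds. Larger differences between batches indicate continuing threshold dependence, which violation counts cannot detect.
4. Test against withheld imaging, DamID or TSA-seq, since the threshold derives only from simulated, noise-free Hi-C.
5. Add lamin DamID and FISH restraints when interchromosomal yield is poor, to replace missing positional information. Consider DamID for flat nuclei too.
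6. Recalibrate after changing bins, model count or software, because the threshold may shift. Rebuild a known population's simulated map in triplicate at several thresholds, choosing one that recovers its radial profiles.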